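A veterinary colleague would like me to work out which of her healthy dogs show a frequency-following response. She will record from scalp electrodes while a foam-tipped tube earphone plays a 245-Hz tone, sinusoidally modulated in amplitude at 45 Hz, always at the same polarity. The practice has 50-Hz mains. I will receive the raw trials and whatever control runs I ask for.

This stimulus has three components, at 200, 245 and 290 Hz, and the lowest lands on a mains harmonic. I will exclude that one now and commit to the other two.

Why bother with 290? In healthy adult people, the upper sideband occasionally passes when the carrier does not, and carrier-only scoring misses those listeners. There is only a little evidence, from a 220-Hz tone. Whether dogs do this with our sound is something I must check by keeping the two results separate.

For every dog I will average the trials before computing the spectrum, then apply an identical test. I will ask for separate, matched silent runs to see how often noise passes at either target, and tighten the rule if that exceeds our intended rate. I will also ask for clamped-tube runs, since a peak that remains cannot be credited to the brain.

A dog that clears the checks at either frequency counts as responding. For the others, I will review noise and trial numbers and report "not detected."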